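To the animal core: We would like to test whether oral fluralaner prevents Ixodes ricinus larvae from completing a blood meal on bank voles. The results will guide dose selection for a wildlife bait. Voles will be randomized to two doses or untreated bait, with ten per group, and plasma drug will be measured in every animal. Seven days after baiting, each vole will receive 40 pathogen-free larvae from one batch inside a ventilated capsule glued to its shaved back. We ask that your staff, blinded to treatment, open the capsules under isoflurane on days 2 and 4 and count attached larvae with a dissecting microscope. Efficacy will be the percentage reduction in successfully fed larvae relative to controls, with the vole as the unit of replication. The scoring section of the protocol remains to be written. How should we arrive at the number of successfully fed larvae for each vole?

Fluralaner reaches a tick through the blood it drinks, so I expect larvae to attach in all three groups. The effect should come afterward, when treated larvae become paralyzed or die before filling. Those larvae can remain anchored in the skin by their mouthparts. Healthy larvae, meanwhile, usually engorge and let go after roughly two to four days.

That makes me wary of the attached count. On day 4, a control vole might have almost none attached because they have fed and dropped off, while a treated vole might still carry many dead, flat ones. Counting attachment as success could make an effective drug look useless. Subtracting day 4 from day 2 does not rescue it, because a disappearance could mean a completed meal on a control and a dead larva falling off on a treated animal.

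I am less concerned about tick quality or scorer expectations, given the single batch, randomization and blinding. The capsule limits grooming and, most usefully, retains detached larvae, so we can look directly at what became of them. A replete larva is swollen and rounded, and should be readily distinguished under the microscope from a flat or partly fed one.

I am confident, then, that the number should come from recovered engorged larvae. At each opening, staff should collect everything loose in the capsule and classify every larva, loose or attached, as fully engorged, partly fed or flat, and as alive or dead. Attached larvae stay in place on day 2. Each vole's score is the cumulative number of fully engorged, detached larvae out of the 40 applied. One that completes its meal and then dies still counts as fed, with its death recorded separately.

I would write in two precautions. If live larvae remain attached on day 4, reclose the capsule and check daily until they detach or die, using the same rule in every group, since a low dose might merely slow feeding. Also, reconcile each vole's total to 40 and report any shortfall as missing, so that a leaking capsule is not mistaken for drug efficacy.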